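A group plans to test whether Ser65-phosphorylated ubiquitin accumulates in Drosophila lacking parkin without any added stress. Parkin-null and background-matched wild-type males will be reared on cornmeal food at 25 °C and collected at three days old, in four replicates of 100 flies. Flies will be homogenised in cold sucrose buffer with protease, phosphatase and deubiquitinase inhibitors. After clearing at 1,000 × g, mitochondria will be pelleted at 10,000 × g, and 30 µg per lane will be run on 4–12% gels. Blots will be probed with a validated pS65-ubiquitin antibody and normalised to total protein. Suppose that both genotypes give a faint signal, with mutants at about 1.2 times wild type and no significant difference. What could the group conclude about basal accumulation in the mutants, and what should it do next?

A faint, nearly equal signal could mean that little accumulates, but you would also see it if both lanes showed background or if the preparation had discarded the relevant material.

Enzymatic loss is unlikely with cold buffer and both phosphatase and deubiquitinase inhibitors. The gradient gel suits ubiquitin conjugates, and antibody validation argues against a failed reagent, although it does not guarantee sensitivity at this loading. Youth is a weak explanation because parkin-null flight muscle already has mitochondrial defects in young adults. Losing Parkin could reduce the ubiquitin available for phosphorylation, but other ligases also supply it to PINK1.

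The fractionation is harder to dismiss. The mitochondria most likely to carry pS65-ubiquitin are the swollen, damaged ones in mutant flight muscle. These could sediment with myofibrils and cuticle at 1,000 × g, or rupture and leave outer membrane fragments in the 10,000 × g supernatant. Either loss would affect mutants preferentially, leaving the group comparing relatively healthy mitochondria from both genotypes. Total protein normalisation would not correct this, and more replicates would repeat it.

The group could therefore conclude only that it detected no difference in the recovered fraction. It could not conclude that basal accumulation is absent, or that any increase in the fly is limited to about 1.2-fold.

I would next repeat the comparison using whole flies lysed directly in hot SDS buffer, with no spin before solubilisation. Include Pink1-null flies to define background and paraquat-treated wild type to check that a real increase is detectable. I think a clear excess in the parkin mutants is more likely than not, although selective loss remains an inference. If whole lysates also match, with working controls and a narrow confidence interval, the group could reasonably conclude that there is no large whole-body accumulation at three days.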